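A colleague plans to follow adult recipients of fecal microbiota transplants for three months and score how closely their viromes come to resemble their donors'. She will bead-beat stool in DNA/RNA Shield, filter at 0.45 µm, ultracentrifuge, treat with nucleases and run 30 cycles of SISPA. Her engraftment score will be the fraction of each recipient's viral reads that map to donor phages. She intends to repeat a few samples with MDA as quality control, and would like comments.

The weak point is that the score treats read share as abundance. With this preparation, Microviridae can supply about nine-tenths of the reads after SISPA as well as after MDA. If amplification inflates them, a recipient who acquires a few donor Microviridae could appear almost fully engrafted while most dsDNA phages fail to transfer.

The MDA repeats cannot exclude that. The methods may share a preference for ssDNA, or the extracts may really be full of these phages, and both explanations predict agreement. Only a small number of people's samples have been examined both ways, with mixed outcomes from lab to lab, so she should test hers as follows.

First, and most importantly, she should store unamplified extract from every sample.

Second, she should run both amplifications on a few extracts, covering donors and recipients before and after transplant.

Third, she should identify a Microviridae phage and a dsDNA phage in each assembly, and design short qPCR assays for several regions of each. A single region could fall in one of SISPA's coverage peaks or gaps.

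Fourth, she should quantify both phages against standard curves in the stored extract and both products, average over regions, and calculate Microviridae copies per dsDNA phage copy. Dividing the amplified value by the starting value gives the skew, which should be judged against replicate variation and the roughly twofold gain possible from merely completing a second strand.

If neither method skews the ratio, she should examine enrichment and the participants as sources of any dominance. If only MDA does, she should keep SISPA but support quantitative claims with unamplified material. If both do, the reads can identify transferred phages, while their amounts must come from unamplified extracts. I recommend proceeding with collection and holding off on the score until this check is done.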